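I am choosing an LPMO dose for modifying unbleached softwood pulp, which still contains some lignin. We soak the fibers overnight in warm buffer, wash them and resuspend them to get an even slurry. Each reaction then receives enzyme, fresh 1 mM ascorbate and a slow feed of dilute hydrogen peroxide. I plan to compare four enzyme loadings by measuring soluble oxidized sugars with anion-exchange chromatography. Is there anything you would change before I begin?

You can keep your fiber preparation. Soaking and washing become a problem when the enzyme depends entirely on lignin for electrons. Washing can strip out the soluble phenolics thought to relay them, and even a warm day with cellulose and no washing can cut the yield. In that setting, fresh lignin, cellulose and enzyme should go in together. You supply ascorbate after the wash and feed peroxide as the cosubstrate, so your reaction does not rely on those phenolics.

Prepare one batch of slurry and divide it at equal solids content. Run all four loadings in replicate with identical ascorbate, peroxide feed and reaction time. Keep the feed modest, because excess peroxide can inactivate LPMOs. Include a no-enzyme blank containing both reagents, since ascorbate produces peaks of its own. Plot blank-corrected oxidized peak area against loading and choose the lowest dose that meets your target.

The lignin timing effect has limited support and is not seen consistently across labs. If you ever make lignin the sole donor, test soaked and fresh preparations side by side.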